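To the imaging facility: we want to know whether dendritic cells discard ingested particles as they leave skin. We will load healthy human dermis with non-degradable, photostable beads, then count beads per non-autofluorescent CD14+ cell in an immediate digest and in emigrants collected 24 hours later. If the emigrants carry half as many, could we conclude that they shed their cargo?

Fading would be most people's concern, but your beads are stable.

The harder issue is that your second count sees only cells able to leave. When the observable part of a population changes, something can seem to vanish that is merely out of view. Labelled brain sites in growing pigs seem to disappear this way, when the remodelling skull covers them.

Your hidden sites would be cells still in the explant. If they take up more beads than the migrants, the average will drop without any cell shedding a bead. So that result alone would not support your conclusion.

The CD14+ gate in a digest includes CD1c− macrophages, which can stay behind, and CD1c+ dendritic cells, which emigrate. Sort CD14+CD1c+ cells from both preparations before counting, and include dim cells, as CD1c declines slightly in culture. Count the digest's CD1c− cells separately. Results differ between labs, so digest the remaining dermis to verify that they stay, and see whether heavily loaded CD1c+ cells stay too.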